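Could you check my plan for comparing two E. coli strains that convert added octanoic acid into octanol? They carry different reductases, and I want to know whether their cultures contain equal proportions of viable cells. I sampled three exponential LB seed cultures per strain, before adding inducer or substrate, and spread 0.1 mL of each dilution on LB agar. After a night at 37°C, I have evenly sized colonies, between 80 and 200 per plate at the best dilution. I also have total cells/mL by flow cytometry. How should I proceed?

A plate count arises when deposited cells divide often enough to become visible colonies. Healthy, exponentially growing E. coli start almost together and get there overnight. Cells stressed by their own product can behave differently, yielding new colonies for roughly five days on a schedule that varies by strain. Such plates need recounting until the totals level off, because an early reading mixes recovery speed with survival.

You sampled before adding either inducer or substrate, so these cells had no octanol production to recover from. Their uniform colonies fit that picture. Go ahead with the overnight counts.

1. Count the plates at the dilution you picked. They fall within the usual range of 30–300 colonies.
2. Convert each count using CFU/mL = colonies / (0.1 mL × dilution). Express the dilution as a fraction, such as 0.00001 for a hundred-thousandfold dilution.
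3. If you spread duplicate plates from a culture, average them so that each independent culture contributes one value.
4. Divide that value by total cells/mL from the same sample, after correcting for any dilution made for the cytometer. This gives the culturable fraction.
5. Check that the fractions are near one, as expected for healthy cells. If they are far off, look first at pipetting, clumping and the cytometer gate.
6. Show all three fractions for each strain, and report the difference between the means with a confidence interval. With only three cultures each, a small difference may remain unresolved.

State in your methods that these were uninduced seed cultures counted after overnight incubation. You can finish the analysis today and dispose of the plates as usual. The result describes the cells going into the conversion, and survival during octanol production would be a separate measurement.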